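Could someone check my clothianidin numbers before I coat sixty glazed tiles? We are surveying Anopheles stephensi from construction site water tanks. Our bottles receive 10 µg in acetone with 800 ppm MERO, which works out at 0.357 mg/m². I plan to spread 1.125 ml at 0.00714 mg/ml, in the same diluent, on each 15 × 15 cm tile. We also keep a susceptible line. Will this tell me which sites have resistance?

**Accepted answer:** Raise MERO to 2000 ppm, check tolerance with adjuvant-only tiles, and recalibrate using your susceptible line. Your recipe would probably spare nearly all susceptible mosquitoes. Clothianidin can be over a hundredfold weaker on tiles at 800 ppm, and still about tenfold weaker at 2000.

Those estimates have limited support, so run fivefold steps from 500 to roughly 0.006 mg/m², confirming near-complete kill across separate batches. Double the LC99.9 and divide by 50 for your provisional coating strength in mg/ml. Hold diluent, volume and timings constant, and report resistance from bottles.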